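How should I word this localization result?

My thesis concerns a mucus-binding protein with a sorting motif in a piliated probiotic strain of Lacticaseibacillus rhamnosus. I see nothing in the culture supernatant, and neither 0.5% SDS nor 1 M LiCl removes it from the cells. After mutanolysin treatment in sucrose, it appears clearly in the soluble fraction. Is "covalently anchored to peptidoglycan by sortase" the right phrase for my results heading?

**Best answer:** A band confined to the digest can come from a covalently linked protein, or from one that stays stuck or enmeshed until the wall is dissolved. Even sortase-free cells can give your result, although how commonly is unknown. You can currently claim tight wall association, consistent with sortase anchoring, without excluding strong non-covalent binding.

The deciding experiment is to repeat the fractionation beside a motif mutant or a strain with all sortases deleted. That includes the pilus sortase, which can stay active when the housekeeping enzyme is gone.

Save the supernatants, then give separate aliquots buffer, your SDS wash (25 °C, 90 minutes), your LiCl wash (42 °C, one hour), or mutanolysin with 0.5 M sucrose and protease inhibitors. Match loading by optical density times culture volume. Validate the antibody with a target knockout and the washes with a known non-covalent binder.

Redistribution into the mutant's supernatant or washes justifies "motif-dependent" or "sortase-dependent anchoring," even with residual digest signal. Otherwise, examine SDS-boiled purified walls, or demonstrate the linkage directly by mass spectrometry.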